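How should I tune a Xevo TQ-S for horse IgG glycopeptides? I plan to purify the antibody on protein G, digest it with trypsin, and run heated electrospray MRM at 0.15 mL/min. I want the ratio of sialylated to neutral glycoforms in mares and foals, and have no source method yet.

**Best answer:** You are trusting an energetic step to do just one job. Such steps can also make things that resemble your analytes, much as reverse transcription can produce primer-derived artifacts that pass for real sequencing tags. Here ionization could knock off sialic acid, creating neutral forms and lowering your ratio.

For a Lys-C antibody glycopeptide on that model, desolvation temperature, gas flow and, secondarily, capillary voltage control this loss, so a flat cone ramp cannot certify intact ions. Yours may behave similarly, but test it. Inject a pure sialylated glycopeptide and vary those three together around 400 °C, 400 L/h and 3 kV, minimizing the desialylated fraction at workable signal. Screen cone and offset as well, since shorter peptides may respond, and otherwise set them for sensitivity.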